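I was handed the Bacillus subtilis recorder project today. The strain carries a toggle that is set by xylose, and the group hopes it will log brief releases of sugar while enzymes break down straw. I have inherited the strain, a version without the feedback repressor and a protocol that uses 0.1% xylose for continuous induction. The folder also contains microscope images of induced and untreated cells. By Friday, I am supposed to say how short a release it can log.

A quick time course at 0.1% could have me declaring that the recorder needs hours, when a richer burst might set it in a fraction of that time. That dose was chosen for continuous induction, and nothing in the folder says it gives the fastest switching. I only know of this effect in E. coli, so I need to measure it here.

I will pair 0.1, 0.25, 0.5 and 1% xylose with 15, 30 and 60 minutes, plus the full protocol time. After two washes and several doublings, I will count cells brighter than the untreated ones. The strain without feedback must end up off after the same handling. If the top dose still improves speed without hurting growth, I will go higher, then narrow down the shortest useful pulse at each level.

I also need the actual xylose levels in the digest, because speed at 1% is irrelevant if releases are weak. And I should check that the memory survives there. Friday's answer will be a table of concentration, duration, fraction on and time since washout.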